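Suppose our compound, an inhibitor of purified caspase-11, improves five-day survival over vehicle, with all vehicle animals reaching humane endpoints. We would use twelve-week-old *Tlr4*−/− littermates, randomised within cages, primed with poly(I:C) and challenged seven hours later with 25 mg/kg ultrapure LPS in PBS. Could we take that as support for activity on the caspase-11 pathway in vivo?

Tracing a rescue to one pathway is risky when death also relies on another, because a drug could be working through either. In primed mice the usual alternative is TLR4. Moderate LPS doses can still need it to kill, so blocking it can mimic caspase-11 inhibition.

That explanation requires a receptor to block, and neither of your groups has one. Your vehicle animals would be succumbing without TLR4, and the treated animals could not owe their survival to its inhibition.

So yes, read the result in the ordinary way. Together with the enzyme activity, it would support action on the caspase-11 pathway in vivo.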